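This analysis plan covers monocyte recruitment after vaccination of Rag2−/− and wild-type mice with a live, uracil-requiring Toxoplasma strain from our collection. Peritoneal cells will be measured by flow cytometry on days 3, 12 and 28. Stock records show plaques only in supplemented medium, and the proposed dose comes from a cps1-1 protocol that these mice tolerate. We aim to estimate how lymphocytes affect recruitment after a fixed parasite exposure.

Exposure will not be assumed fixed, because trace uracil can sustain division that plaque assays miss. We will first grow washed stock and cps1-1 in fibroblasts at zero and twofold steps from 0.25 to 512 µM uracil. Each threshold is the lowest concentration raising mean parasites per vacuole above the unsupplemented control at 32 hours. No safe cutoff is validated, but onset at low micromolar levels, or far below cps1-1, will prompt switching to cps1-1. A four-week pilot with humane endpoints will track burden through day 12, reculturing recovered parasites with and without uracil to check for reversion.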